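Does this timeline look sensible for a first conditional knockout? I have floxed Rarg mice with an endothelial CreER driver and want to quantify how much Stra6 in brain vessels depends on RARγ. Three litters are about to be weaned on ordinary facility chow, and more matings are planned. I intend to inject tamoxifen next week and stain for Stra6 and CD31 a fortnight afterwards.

The Stra6 you would see begins with the food. Chow supplies around 15,000 IU/kg vitamin A, which induces the gene well before you inject. That expression can remain for weeks after RARγ is gone, making dependence look too small, and waiting longer is unreliable. You need to delete first and induce afterwards.

1. Put your next pregnant dams on vitamin A-free food at embryonic day 14 and continue through nursing. Merely reducing intake at weaning does little, and complete withdrawal at weaning is untested and may fail because of liver stores.
2. Wean onto the same food at three weeks, watching weight and health.
3. At four weeks, inject knockouts and Cre-negative littermates intraperitoneally with 2 mg tamoxifen on each of three consecutive days.
4. At five weeks, move six or seven mice per genotype to matched food containing 14,000 IU/kg vitamin A. Ideally, keep additional mice of both genotypes depleted, plus continuously supplemented controls.
5. Perfuse at six weeks, keeping the brainstem attached.
6. Image the rostral medial accumbens shell and posterior ventral cochlear nucleus. Meninges and choroid plexus should stain on either diet.
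7. Calculate the Stra6-positive percentage of CD31-positive vessel length. Score strong and weak staining separately, expecting the difference mainly in strong staining.
8. Check that depleted mice are low and refed controls match supplemented ones. Otherwise, adjust the depletion or refeeding period.
9. Take induction as refed minus depleted signal, and calculate dependence as 1 − (knockout induction / control induction). Verify deletion before crediting other receptors with any remainder.

Your current litters can provide a maintenance comparison, with tamoxifen at weaning and collection at ten weeks. That is worth having, because established expression may be sustained differently. The evidence for this schedule is limited to immunostaining, with age and dietary history as possible confounders, and lingering protein is a plausible but unmeasured explanation.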